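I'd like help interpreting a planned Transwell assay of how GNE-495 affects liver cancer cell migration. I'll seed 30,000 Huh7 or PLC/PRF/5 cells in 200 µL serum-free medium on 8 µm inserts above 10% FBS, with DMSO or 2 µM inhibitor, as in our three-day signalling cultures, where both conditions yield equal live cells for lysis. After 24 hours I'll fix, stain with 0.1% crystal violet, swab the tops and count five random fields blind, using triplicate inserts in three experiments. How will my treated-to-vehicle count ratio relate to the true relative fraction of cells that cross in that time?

Your treated-to-vehicle count ratio should approximate the true relative fraction of cells that cross in 24 hours, within sampling error. A ratio of 0.5, for example, would mean that about half as many of the seeded cells crossed with GNE-495 as with DMSO.

The count in each condition is essentially the number seeded, multiplied by the fraction that crosses and the share of the membrane you examine. You seed the same number and examine the same area, so those terms cancel. Counting individual cells also means that changes in cell size or spreading won't affect the result as they could with stained area or eluted dye.

The main thing that could break this relationship is an effect on survival or division, since fewer living cells would look like less migration. To create a substantial difference, the inhibitor would have to alter cell numbers appreciably within one day. Yet the same dose leaves live cell yields equal after three days, which gives such an effect much longer to emerge. The upper chamber starts without serum, but serum diffuses in from below, and these lines generally tolerate a day of low serum. Some cells may divide after crossing, but similar growth in both groups cancels in the ratio. There is therefore no good reason to correct for cell number.

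Random fields, blind scoring and identical swabbing should leave mostly scatter rather than bias. Average the five fields for each insert, then the three inserts for each condition, and calculate one ratio per experiment. Report each cell line separately, using the three experiments as your independent replicates, and read the result as relative migration towards serum over 24 hours.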